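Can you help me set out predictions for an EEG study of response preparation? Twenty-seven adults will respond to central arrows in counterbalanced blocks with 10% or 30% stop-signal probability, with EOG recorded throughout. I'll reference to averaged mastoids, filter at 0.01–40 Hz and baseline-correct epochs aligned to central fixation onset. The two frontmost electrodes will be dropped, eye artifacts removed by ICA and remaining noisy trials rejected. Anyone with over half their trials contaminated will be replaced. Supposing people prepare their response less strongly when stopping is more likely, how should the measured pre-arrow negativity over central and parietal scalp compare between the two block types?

Consider the participant during one trial. Fixation appears and signals that an arrow is coming. Having learned how often stopping is required in this block, the person builds readiness accordingly, and a slow negativity, the contingent negative variation, develops over central and parietal scalp. The measurement ends before the arrow or any stop signal, so it captures preparation before responding or stopping intrudes.

One concern is that caution lasts throughout a block, so baseline correction could subtract the difference. It would remove a constant offset, but erasing the effect would require preparation to differ just as much before fixation as immediately before the arrow. Readiness normally builds after the warning event, so the difference in that rise should survive. The 0.01 Hz high-pass filter, with a time constant of roughly 16 seconds, will preserve a ramp lasting a second or two.

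A second concern is that people blink or move their eyes differently when expecting to stop. Such potentials are large frontally but much smaller over central and parietal sites. With EOG, ICA and trial rejection, a residual difference large enough to reverse the effect is unlikely, and dropping the two frontmost electrodes costs little here.

The prediction is therefore a smaller pre-arrow negativity, meaning a less negative voltage, in the 30% blocks than in the 10% blocks. The difference should be clearest in the last few hundred milliseconds before the arrow and should be accompanied by slower go responses in the 30% blocks.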